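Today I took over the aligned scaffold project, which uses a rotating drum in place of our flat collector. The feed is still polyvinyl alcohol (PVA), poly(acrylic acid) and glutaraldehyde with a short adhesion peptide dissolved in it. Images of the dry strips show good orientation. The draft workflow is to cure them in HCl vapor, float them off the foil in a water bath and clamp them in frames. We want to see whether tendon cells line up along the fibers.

The drum changes how the fibers lie, but their chemistry is the same, and the peptide will still be loose after curing. That makes the flotation bath a problem. It would start the leaching, later washes would continue it, and my cells would have little more than PVA to grip.

I will collect on a release liner instead, cure promptly and peel the strips off dry. Their first wetting will be a 12-hour immersion in 1 M NaOH at room temperature, which holds the peptide without separate coupling. The bath is corrosive and releases hydrogen from aluminum, so I must exclude foil and use polypropylene frames.

After that I can change medium repeatedly until its pH stays unchanged, mount the frames, allow 12 hours of UV and presoak in medium for 6 hours at 37 °C.

Only one formulation supports this treatment, so I will verify my strips using fluorescent peptide. With pH-matched standards and a dye-only alkali control, I will check that treated strips keep their signal and shed little during a day in water.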